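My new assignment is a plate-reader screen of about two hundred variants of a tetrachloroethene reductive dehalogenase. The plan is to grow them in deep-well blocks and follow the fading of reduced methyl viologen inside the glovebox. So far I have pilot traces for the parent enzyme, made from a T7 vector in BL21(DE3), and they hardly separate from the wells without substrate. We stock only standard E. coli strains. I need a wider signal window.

Most people would push expression harder, but that may only make more protein lacking its cofactors. I'll move the parent to trc in DH5α, which can give considerably more activity even without extra B12 transport. I'll also add high-copy pRSFDuet carrying btuCEDFB. Although nominally T7-driven, it can roughly double cobalt loading and activity in this host, which has no T7 polymerase. Neither benefit is established across many enzymes, so before building the library I'll compare substrate-dependent rates per amount of cells, using identical plasmids in both hosts and an empty-helper control.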